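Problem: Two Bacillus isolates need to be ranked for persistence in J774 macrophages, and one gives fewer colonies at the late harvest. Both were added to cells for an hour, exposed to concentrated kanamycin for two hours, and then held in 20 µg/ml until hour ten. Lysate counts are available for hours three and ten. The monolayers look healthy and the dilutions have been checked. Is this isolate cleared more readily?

Possible cause: Macrophages take in kanamycin by pinocytosis. Over seven hours, even a dose that barely kills in medium can lower intracellular counts. The more sensitive isolate suffers most, so the drug could explain the whole gap.

Remedy: Repeat with no antibiotic after the initial kill.

1. Find the lowest dose that completely kills both isolates in culture medium within two hours, and apply it for two hours after infection.
2. Rinse three times with warm drug-free medium, using 1 ml per well in a 24-well plate. Lyse and plate the baseline wells.
3. Feed the rest 500 µl of complete medium without any antibiotic, including penicillin and streptomycin.
4. Plate supernatants after rinsing, at intervals, and just before harvest.
5. At hour ten, inspect, wash, lyse and plate. Divide final counts by baseline counts to obtain survival.

Verification: Supernatant counts per well should stay small beside lysate counts. Otherwise, improve the kill and rinses, change the medium periodically, or finish earlier. No established correction factor can rescue the original numbers.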